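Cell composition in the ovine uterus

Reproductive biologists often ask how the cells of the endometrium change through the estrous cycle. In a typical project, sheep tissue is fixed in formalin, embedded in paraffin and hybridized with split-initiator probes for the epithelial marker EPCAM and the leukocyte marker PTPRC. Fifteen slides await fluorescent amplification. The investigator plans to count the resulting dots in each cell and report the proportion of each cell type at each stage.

Hybridization chain reaction has two settings to tune together, namely time and hairpin concentration. Paraffin sections need long amplification because faint dots disappear into their autofluorescence. At the conventional 60 nM per hairpin, however, an overnight reaction may inflate positive calls, probably through hairpin adhesion or uninitiated polymerization. A sensible starting condition is therefore 6 nM overnight.

Since this recommendation comes from one laboratory and its benefit is of unknown size, titration comes first. Adjacent sections receive 6, 20 or 60 nM, with a no-probe control at every level. A section without hairpins separates native fluorescence from unwanted amplification. The working concentration is the lowest that maintains detection in cells known to express the marker.

The volume of each stock is given by V = final concentration × final volume ÷ stock concentration. For fifteen slides at 6 nM, this means 3 µL of each of four 3 µM hairpins and 1,488 µL of amplification buffer.

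The hairpins are heated individually for 90 seconds at 95 °C and rested for 30 minutes at room temperature away from light, while the tissue equilibrates in buffer. They are then pooled in the measured buffer, and each slide receives 100 µL and a coverslip. After 12 to 16 hours of darkness at room temperature, slides pass through washes of 5, 15, 15 and 5 minutes in 5× SSC containing 0.1% Tween 20. Nuclear staining and autofluorescence quenching precede mounting.

Cells visible in a channel containing no dye are excluded. Dots are tallied inside enlarged nuclear boundaries, and thresholds are placed at the upper tail of each marker's distribution and verified visually. Frequent double positives or implausible cell shapes signal a problem.

Such counts serve for classification but are unvalidated as transcript numbers. Absolute counting calls for also testing digital HCR, at 60 nM for 45 to 90 minutes. Signal that remains merged is reported as integrated intensity.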